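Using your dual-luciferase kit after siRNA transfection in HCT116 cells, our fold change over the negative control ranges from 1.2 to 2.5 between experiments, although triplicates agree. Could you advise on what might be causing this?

The likeliest cause is that knockdown or cell state differs between experiments. Tight triplicates suggest that pipetting and reading are fine, but they share the same cells and transfection mix, so they can't reveal variation between days.

HCT116 cells grow quickly, and small seeding differences can change both transfection efficiency and pathway activity. Seed counted cells from subconfluent flasks within a narrow passage range, transfect siRNA at 30 to 50% confluence, and fix the complexing and harvest times. Use aliquoted siRNA, one serum lot and, if the reporters are transient, a single premix of both plasmids.

The next possibility is a shifting denominator. Renilla promoters can respond to knockdown, and a negative control siRNA can have effects of its own. Include mock-transfected wells and a second negative control, and keep the Renilla plasmid low, around a tenth to a fiftieth of the firefly amount. Reagent handling is less likely, but use fully lysed samples, room-temperature reagents and freshly prepared Renilla substrate, and avoid repeated thawing.

The quickest way to separate these is to plot raw firefly and Renilla counts from your existing runs. If Renilla shifts consistently with the target siRNA, check viability and try another normaliser promoter. If the negative control ratio moves while the target ratio holds, suspect baseline activity or the control siRNA. If the weak runs have counts near background or saturation, adjust the DNA or lysate amount.

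On the next three runs, measure knockdown in parallel wells by qPCR or western blot, and include a known pathway regulator. If fold change tracks knockdown, optimise delivery, comparing 10 and 25 nM at 48 and 72 hours. If knockdown is steady but the response still varies, a stable reporter line is a good fallback. Some spread will remain, so analyse log fold changes with each independent experiment as one replicate.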